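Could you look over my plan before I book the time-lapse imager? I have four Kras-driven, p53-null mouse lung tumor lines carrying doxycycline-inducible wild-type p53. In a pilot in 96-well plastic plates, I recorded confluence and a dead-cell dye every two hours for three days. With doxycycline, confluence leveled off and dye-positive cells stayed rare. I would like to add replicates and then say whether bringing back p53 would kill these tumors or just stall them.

A quick verdict of "stalls without killing" could be wrong about the tumors. Lung tumor cells of this kind can merely arrest on plastic, yet both arrest and undergo apoptosis in Matrigel and in mice. More frames or replicates cannot reveal death that the culture does not permit.

Spend the booking on 3D cultures, with monolayers alongside. Embed each line in cold 3:2 Matrigel and medium, set it at 37°C, and cover with medium. After 48 hours, add doxycycline or vehicle, including cells without the construct in both formats.

At 72 hours, stain intact gels with calcein AM and ethidium homodimer. Collect z-stacks and calculate dead / (live + dead). Use parallel wells for cleaved caspase-3 and EdU. Call apoptosis if both the dead fraction and caspase staining exceed vehicle in the same format, with death extending beyond the centers of large colonies.

This advice rests on one mouse system, and results elsewhere are mixed. Check it by comparing your two formats, report both, and confirm with tumor TUNEL and Ki67 staining if possible.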